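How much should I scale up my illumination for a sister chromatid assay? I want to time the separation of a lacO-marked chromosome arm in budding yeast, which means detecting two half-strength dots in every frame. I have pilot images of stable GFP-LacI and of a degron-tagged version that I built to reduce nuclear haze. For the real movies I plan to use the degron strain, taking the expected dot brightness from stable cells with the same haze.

Use stable GFP-LacI from a weak promoter before you set the illumination. Matching the haze does not match occupancy, because degradation also removes bound repressor and acts as an extra off-rate: Kd,app = (koff + kdeg)/kon. LacI lets go slowly, so unsaturated dots can be more than tenfold dimmer. When background shot noise dominates, tenfold dimmer means about a hundredfold more exposure, and missed sisters would distort your timing. The size of the loss rests on one degron, so check it in your pilot images by comparing background-subtracted dot intensities at equal haze.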